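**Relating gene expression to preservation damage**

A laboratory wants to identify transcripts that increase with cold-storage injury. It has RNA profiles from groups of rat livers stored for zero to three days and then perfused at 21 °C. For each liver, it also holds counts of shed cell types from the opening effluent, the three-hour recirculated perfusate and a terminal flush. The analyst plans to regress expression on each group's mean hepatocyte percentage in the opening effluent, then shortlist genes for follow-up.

The shortlist depends on the injury score ordering the groups correctly. Because severely damaged livers release intact hepatocytes late, their opening percentage can fall severalfold below that of moderately damaged livers. The planned regression would then favor genes that peak at moderate injury.

Build the score from the mixed perfusate accumulated over all three hours, using 100 × hepatocytes / all nucleated cells. Since this measure has had little validation, confirm that group means rise as bile output falls. Only then fit expression against it and select candidates.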